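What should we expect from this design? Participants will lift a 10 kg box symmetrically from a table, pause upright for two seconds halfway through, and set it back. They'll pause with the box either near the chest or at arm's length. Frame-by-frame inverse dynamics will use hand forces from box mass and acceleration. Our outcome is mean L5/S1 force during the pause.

Your hand forces are assumed, and wherever an assumed input is wrong, the computed output inherits the mistake. Here that requires the table to be bearing some weight. It can happen in the first and last quarters of handling, making spinal peaks up to about 25% too high and moving them towards pickup or placement. Reports conflict, so anyone using those peaks should check them against measured forces or the maximum pelvis residual.

Your curves may well contain that error, but your outcome can't. During the pause the hands carry the whole box, and each frame is solved separately, so nothing carries over from pickup.

Expect a higher force at arm's length, because the longer lever demands more from the back muscles. Keep the mass-based forces, about 49 N per hand, average over the pause, and compare the positions as planned.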